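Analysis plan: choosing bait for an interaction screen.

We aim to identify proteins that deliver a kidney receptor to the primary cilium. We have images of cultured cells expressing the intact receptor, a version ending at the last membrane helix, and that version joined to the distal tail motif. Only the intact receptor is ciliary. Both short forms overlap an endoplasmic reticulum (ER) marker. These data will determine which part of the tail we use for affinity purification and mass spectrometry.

Bait selection will wait for a test of the truncation junction. The images seem to implicate the middle of the tail, but the cut may also have removed a lysine or arginine that seats the helix. We could then spend the screen on a region with no sorting role.

If that residue is missing, we will compare the truncation alone, with the residue, with the motif, and with both. A neutral substitution will control for spacing, and small tags will go on the opposite terminus.

The outcome will be ciliary signal divided by whole-cell signal after background subtraction, averaged per independent culture. We will include full-length, untargeted and ER-resident references in both parental and receptor-knockout cells.

If only the combined addition restores ER exit, the motif remains a candidate bait. It takes priority if ciliary signal also exceeds the untargeted reference in knockout cells. Otherwise, we will restore larger tail elements individually before choosing. This precaution rests on partial rescue in one receptor, so we will not presume its outcome.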